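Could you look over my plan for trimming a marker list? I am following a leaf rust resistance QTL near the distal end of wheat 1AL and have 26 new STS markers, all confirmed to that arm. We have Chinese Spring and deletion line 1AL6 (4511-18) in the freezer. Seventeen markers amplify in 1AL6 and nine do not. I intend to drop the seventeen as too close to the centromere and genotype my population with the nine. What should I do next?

Keep the seventeen, because some may lie in your target region. Despite its nominal breakpoint at 0.56, 1AL6 carries some sequences from the distal 39% of the arm. Cytology shows that the chromosome is shorter, but it cannot show that all the missing DNA has left the genome.

Start genotyping with the nine, since their absence supports a distal position. Record the others as "1AL, bin unresolved", and request 1AL3 (0.61) and 1AL1 (0.17).

Run all 26 on the three lines, together with several well-spaced known distal markers. Check that whatever 1AL3 lacks is also missing from the lines with shorter arms. Markers that reproducibly fail in 1AL3 yet amplify in 1AL6 show that 0.56 is not a usable boundary. Little is known about differences between seed lots, so this is also the test of yours.

Take forward everything absent from both 1AL3 and 1AL1, which means 0.61–1.00. Markers present only in 1AL3 belong in 0.17–0.61, and those present in both lie nearer the centromere. If you cannot get seed, let linkage mapping place the seventeen.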